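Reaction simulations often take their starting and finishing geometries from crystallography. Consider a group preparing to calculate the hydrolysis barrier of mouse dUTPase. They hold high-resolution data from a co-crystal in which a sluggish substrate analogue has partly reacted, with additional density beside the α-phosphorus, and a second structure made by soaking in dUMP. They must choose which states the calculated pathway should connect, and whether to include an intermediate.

A pathway built straight from these structures could have the wrong endpoint and a spurious intermediate. Soaked dUMP may relax away from the attack axis, whereas dUMP generated in place can remain inverted, even without ordered metal or leaving group. First age the same co-crystals, unreplenished, until omit maps show monophosphate alone. Build that product and refine it with substrate against the partly reacted data. If the density is explained, it does not require an intermediate. Support comes from one enzyme, so compare both product poses before choosing the endpoint.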